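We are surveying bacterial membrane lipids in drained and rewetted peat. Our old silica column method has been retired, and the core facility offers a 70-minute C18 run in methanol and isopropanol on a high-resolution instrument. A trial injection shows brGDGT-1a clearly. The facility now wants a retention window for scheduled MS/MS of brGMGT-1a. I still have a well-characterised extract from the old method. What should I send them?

The usual approach is to flip the silica elution order and schedule the bridged lipid several minutes early, but that window would probably close before it arrived. Although isoprenoid GMGTs do move ahead of their partners on C18, brGMGT-1a tends to trail brGDGT-1a by less than a minute, with two maxima.

Ask for an unscheduled run of your characterised extract first. Find brGDGT-1a at m/z 1022.010, then examine 1019.994 across its tail and the following minute, keeping tolerances near 3 ppm. Look through the rest of the chromatogram too.

Have every candidate fragmented. Easy loss of an entire alkyl chain points to brGDGT-1b, which has an identical mass, while suppressed loss supports the bridge. Compare the resulting distribution with your silica data.

Then send a window that opens before the brGDGT-1a peak and extends comfortably past all confirmed peaks, and integrate both halves of any doublet. The expected spacing rests on marine material and one gradient. Peat may contain different isomers, so let your own run set the final boundaries.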